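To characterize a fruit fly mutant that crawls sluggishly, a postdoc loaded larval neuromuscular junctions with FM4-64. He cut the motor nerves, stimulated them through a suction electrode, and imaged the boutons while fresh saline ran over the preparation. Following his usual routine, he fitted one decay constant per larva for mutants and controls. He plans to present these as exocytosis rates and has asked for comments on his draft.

These constants combine fusion with dye escape. FM4-64 dissociates slowly, and running saline cannot remove molecules still in the membrane, so some may return inside during endocytosis. The observed rate is roughly the true rate multiplied by the fraction of dye lost per fusion. A mutation that changes retrieval could therefore appear to change exocytosis.

The essential revision is to add a β-cyclodextrin scavenger, Captisol or Advasep-7, starting near 1 mM. It must flow during the wash, the baseline and every train, since each fusion exposes more dye. He should then subtract the signal remaining after exhaustive stimulation and divide each time window's loss rate by its starting fluorescence. A single exponential is appropriate only if that value holds steady.

Support for this approach comes from hippocampal cultures, and results elsewhere are mixed, so he must test it in larvae. In both genotypes, he should compare FM4-64 alone, FM4-64 with scavenger, and FM2-10 with scavenger. FM2-10 dissociates about thirty times faster. If it still destains faster, he should improve clearance before interpreting the phenotype.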